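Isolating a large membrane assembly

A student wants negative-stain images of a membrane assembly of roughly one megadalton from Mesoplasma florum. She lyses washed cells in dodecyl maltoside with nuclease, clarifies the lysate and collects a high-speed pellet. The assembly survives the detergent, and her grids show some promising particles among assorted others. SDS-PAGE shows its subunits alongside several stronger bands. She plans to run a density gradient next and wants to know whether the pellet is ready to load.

The pellet is ready for the gradient. An extra treatment at this stage is worth considering in Gram-negative bacteria, where incompletely digested peptidoglycan appears to hold OmpA-like proteins together in particles that sediment and band with the target. In that case, one digests the resuspended pellet with lysozyme and EDTA and pellets it again.

Mesoplasma, however, belongs to the Mollicutes and makes no peptidoglycan. Lysozyme would have nothing to cut, and a warm incubation would only give proteases time to work. The extra bands are most likely ordinary components of a crude pellet, such as ribosomes and other large complexes.

The student should resuspend the pellet gently in cold buffer containing detergent, remove insoluble clumps with a brief spin, and load the gradient. She should examine each fraction by SDS-PAGE and negative staining, then pool those in which the subunits and particles peak together. After removing the gradient medium, she should identify the major bands by mass spectrometry, because an unrelated protein can migrate at the same position as a subunit.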